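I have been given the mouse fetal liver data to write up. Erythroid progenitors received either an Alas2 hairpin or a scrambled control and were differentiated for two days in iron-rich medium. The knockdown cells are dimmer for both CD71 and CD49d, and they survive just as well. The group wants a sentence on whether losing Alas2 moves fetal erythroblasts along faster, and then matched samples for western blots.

I am tempted to count two confirmations, but heme shortage with iron loading could lower both markers in cells that are actually less mature. Evidence for that reversal is narrow, so I must check it in mouse cells. I will score May-Grünwald-Giemsa cytospins blind, by nuclear condensation and size, and let them decide my sentence. Then I will restage cultures differentiated with 1 mM 5-aminolevulinic acid, which bypasses Alas2. More mature forms would support a heme-dependent defect. For the blots, I will skip marker sorting and harvest controls early, when they look no more mature than the knockdown.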